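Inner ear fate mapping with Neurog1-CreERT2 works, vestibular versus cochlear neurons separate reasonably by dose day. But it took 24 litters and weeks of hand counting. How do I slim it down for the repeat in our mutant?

Keep only the two dose days that best separated vestibular from cochlear neurons, and automate the counting. Use your existing data to set the numbers: calculate the variation within and between litters, then power for the smallest shift you'd care about. For a large effect, I'd budget about six mutants and six littermate controls per day, from at least three or four litters, so roughly eight litters altogether.

Make more embryos useful by breeding the reporter to homozygosity in the dams. With heterozygous mutant parents and one Cre carrier, only one embryo in eight is a Cre-positive mutant, which pushes you towards twelve litters. A homozygous mutant parent, if fertile, doubles that yield.

Collect at one age and analyse one ear per embryo. Sample every fourth or fifth section from a random start, stain neuronal nuclei with Islet1 if collecting embryos, and count with QuPath or Cellpose, blind to genotype. Test both shortcuts on your hand-counted material first, so you know how sparse you can go without using more mice.

Report the labelled fraction in each ganglion along with its estimated neuron total, so cell loss doesn't masquerade as a fate change. If the mutant might develop late, add a group dosed a day later, since a delay could also mimic a switch.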